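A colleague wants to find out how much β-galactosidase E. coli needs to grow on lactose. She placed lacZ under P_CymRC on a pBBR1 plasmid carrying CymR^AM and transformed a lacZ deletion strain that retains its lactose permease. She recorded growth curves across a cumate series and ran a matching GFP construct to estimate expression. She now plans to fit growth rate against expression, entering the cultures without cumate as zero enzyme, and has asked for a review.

Restore serine 110 and alanine 171 in the repressor, then repeat the series before fitting. Keep P_CymRC and the engineered cassette, including the codon-optimized repressor gene. On pBBR1, the S110G and A171V substitutions in CymR^AM raise uninduced expression and narrow the titration range. Her supposed zero may therefore contain enough enzyme to support growth, hiding the threshold she wants. Either substitution causes leak, so both must go.

She should compare the reverted circuit, CymR^GV, with the evolved and canonical circuits on her backbone, since their ranking may depend on copy number. Use solvent alone and a few micromolar to about 200 µM cumate, going higher if output still rises. Calculate expression as (fluorescence − blank fluorescence)/(OD600 − blank OD600).

GFP can miss meaningful leak, so she should also blot uninduced cells and compare their β-galactosidase activity with an enzyme-free control. Even CymR^GV may leave some activity. If that supports growth, she should try single-copy integration and retest before estimating the requirement.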